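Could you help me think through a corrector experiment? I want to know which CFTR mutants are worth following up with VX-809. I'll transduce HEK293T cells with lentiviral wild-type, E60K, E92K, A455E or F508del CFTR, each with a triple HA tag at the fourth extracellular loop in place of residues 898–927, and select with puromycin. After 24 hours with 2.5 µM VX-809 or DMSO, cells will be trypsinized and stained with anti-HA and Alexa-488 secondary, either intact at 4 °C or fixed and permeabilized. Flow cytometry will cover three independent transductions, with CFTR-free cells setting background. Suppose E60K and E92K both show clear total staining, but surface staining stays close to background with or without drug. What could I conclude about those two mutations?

Total staining without surface staining suggests that the protein is made but retained inside, so I need to ask what besides the mutations could produce that pattern.

Trypsin touches the exposed loop before the antibody does and could selectively spoil the surface signal. However, the HA epitope, YPYDVPDYA, contains no lysine or arginine, and a single nearby cut would leave it tethered. Complete loss seems unlikely unless cleavable sites flank the tag, which detaching with EDTA would check. Cold staining limits internalization, fixation evidently preserves the epitope, and puromycin selection and dilute DMSO shouldn't abolish export.

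The tag worries me more. CFTR tolerates a triple HA insertion near residue 901, but this construct replaces residues 898–927. That removes the N900 glycosylation site and, more seriously, runs well into transmembrane helix 8, which begins at roughly residue 911. Losing one glycan is tolerable. Replacing much of a membrane helix with an acidic, proline-rich sequence is likely to disrupt folding and topology, even in otherwise wild-type CFTR. VX-809 stabilizes the first membrane-spanning domain and would hardly repair a missing helix segment in the second. Permeabilized cells would still stain, because misfolded protein carries HA too.

The wild-type sample is therefore decisive. If the construct is as described, I expect its surface staining to be very low as well, with no convincing F508del rescue. E60K and E92K are also generally regarded as corrector-responsive, although E92K can need higher doses, which adds to my suspicion.

I couldn't conclude that either mutation is uncorrectable, or even attribute the retention to it, and I wouldn't drop either. I'd first check the plasmid sequence, in case 898–927 merely numbers the inserted tag. If native residues really are deleted, I'd rebuild with an insertion after residue 901, confirm wild-type surface staining and F508del rescue, and retest across VX-809 doses, alongside blots for mature band C in untagged mutants.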